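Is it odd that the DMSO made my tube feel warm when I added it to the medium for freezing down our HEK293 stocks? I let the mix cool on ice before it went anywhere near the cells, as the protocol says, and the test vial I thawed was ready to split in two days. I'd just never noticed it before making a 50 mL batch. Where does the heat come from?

No, that's entirely normal. DMSO releases heat when it mixes with water, and your medium is mostly water. The oxygen on DMSO is a very good hydrogen bond acceptor, so water binds to it strongly. The mixture ends up at a lower energy than the two separate liquids, and the difference comes out as heat. Nothing is decomposing, and the DMSO is chemically unchanged.

At the usual 10%, expect a rise of roughly 5°C, with warmer patches where the DMSO first goes in. A small batch releases the same heat per millilitre, but loses it quickly to the tube and the air. A 50 mL batch has less surface for its volume, so it stays warm long enough for you to notice, and there's more tube against your hand.

Cooling the mix before adding cells was the right thing to do, and a test vial ready to split in two days says your stocks are fine. For future batches, add the DMSO gradually to cold medium while swirling. Keep the neat DMSO off the ice, though, because it freezes at about 18°C.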